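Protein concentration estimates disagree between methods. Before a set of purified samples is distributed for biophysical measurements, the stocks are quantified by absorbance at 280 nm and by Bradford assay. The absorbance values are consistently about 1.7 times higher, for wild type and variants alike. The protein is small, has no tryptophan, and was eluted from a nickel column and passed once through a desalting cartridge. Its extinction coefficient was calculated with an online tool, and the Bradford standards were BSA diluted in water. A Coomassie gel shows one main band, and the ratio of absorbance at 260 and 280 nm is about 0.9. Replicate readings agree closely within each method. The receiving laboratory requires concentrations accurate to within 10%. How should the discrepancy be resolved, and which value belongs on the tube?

Neither value belongs on the tube yet. The absorbance is probably inflated, since pure protein should have a 260/280 ratio nearer 0.6.

- Nucleic acid is the likeliest contaminant. Scan from 240 to 350 nm, and remove any 260 nm shoulder with nuclease and high-salt size exclusion.
- Residual imidazole can also contribute. Dialyse and blank against the dialysate.
- Bradford may be wrong too, because small proteins can bind dye very differently from BSA.

Check that the extinction coefficient matches the actual construct, then send cleaned wild type for quantitative amino acid analysis. Use that stock as the Bradford standard for the variants and label with those values. Failing that, use absorbance at 205 nm in a transparent, imidazole-free buffer, cross-checked at 280 nm.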